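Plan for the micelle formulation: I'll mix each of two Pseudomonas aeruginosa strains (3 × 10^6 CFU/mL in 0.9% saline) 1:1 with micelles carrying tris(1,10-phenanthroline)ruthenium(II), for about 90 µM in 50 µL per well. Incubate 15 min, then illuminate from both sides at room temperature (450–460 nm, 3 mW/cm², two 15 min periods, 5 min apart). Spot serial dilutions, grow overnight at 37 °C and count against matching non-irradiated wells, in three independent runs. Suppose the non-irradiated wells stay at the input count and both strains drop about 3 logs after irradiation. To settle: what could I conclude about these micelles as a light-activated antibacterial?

Each well starts with about 75,000 CFU, and a 3-log fall leaves about 75, or 15 per undiluted 10 µL spot. That is measurable, though near the counting floor. Full recovery from dark wells argues against losses through adhesion, clumping or dark toxicity, including toxicity carried onto the agar.

During illumination, cells could also die through excitation of their own porphyrins and flavins. However, the dose is only 5.4 J/cm², or 10.8 if the irradiance is per side. Killing several logs at this wavelength without added sensitizer generally takes roughly many tens to hundreds of J/cm², so light alone should contribute little. A few milliwatts per square centimetre should warm the wells by a few degrees at most, far short of lethal temperatures. By contrast, 90 µM ruthenium complex absorbs strongly here and generates singlet oxygen efficiently.

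The formulation can therefore be read as a light-activated antibacterial, reducing culturable counts of both strains by about 99.9% in saline, with no detectable dark killing. A light-only well would document the small background. The result does not establish whether encapsulated or released complex does the killing, or whether micelles outperform free complex.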